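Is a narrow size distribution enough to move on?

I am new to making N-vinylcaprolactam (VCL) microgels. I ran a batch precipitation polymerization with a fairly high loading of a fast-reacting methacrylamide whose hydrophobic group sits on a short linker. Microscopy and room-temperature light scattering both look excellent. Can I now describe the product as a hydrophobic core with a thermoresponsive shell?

Measure the purified particles' composition by proton NMR with an internal standard, and compare their sizes at 20 and 50 °C, before claiming a shell. A fast comonomer with hydrophobic groups near the backbone can make excellent-looking particles that contain virtually no VCL and never collapse. Short-spacer pyrazole methacrylamides can do so around 15 mol%, although evidence beyond pyrazoles is lacking, so test yours. If poly(VCL) peaks are absent and the size stays flat, try a long-spacer methacrylate. Alternatively, give VCL and crosslinker about a three-minute head start, which lessens the comonomer excess without removing it.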